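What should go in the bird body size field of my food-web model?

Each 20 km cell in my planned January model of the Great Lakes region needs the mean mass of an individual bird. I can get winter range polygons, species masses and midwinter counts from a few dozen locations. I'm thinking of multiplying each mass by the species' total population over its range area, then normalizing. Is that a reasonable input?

Use the plain mean of the species' masses in each cell as your first candidate. Odd as it sounds, across winter bird trait metrics at this scale, equal weights typically capture around a third of the variation in abundance-weighted counts. Your proposed weights typically capture less than a tenth.

Keep the count locations for testing. At each, calculate Σ(count × mass) / Σ(count) from unrounded counts per unit effort, allowing for detectability if you can. Restrict both candidate maps and the counts to the same species set. With observed mass on the horizontal axis and mapped mass on the vertical, compare R² and how near the slope is to one.

Is the plain mean guaranteed to be good enough? It isn't. Slopes average under a half with either method, so your model could receive much weaker size contrasts than really exist.

Feed it the equal-weight layer if that fits adequately and no worse. Try the weighted layer if it is clearly better, and get local counts if both are poor.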